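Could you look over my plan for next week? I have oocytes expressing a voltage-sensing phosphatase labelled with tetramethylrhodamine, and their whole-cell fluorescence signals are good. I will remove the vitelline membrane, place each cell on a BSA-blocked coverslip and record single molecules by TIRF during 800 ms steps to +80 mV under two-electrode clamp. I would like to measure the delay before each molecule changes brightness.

Membrane facing a coverslip charges through the saline beneath it, so a narrow gap adds delay that your electrodes miss. BSA reduces adhesion but provides only nanometres of clearance. You need a hydrated, conductive cushion thin enough for TIRF, and large polyethylenimine provides one despite its positive charge. Coat clean glass for 30 minutes (molecular weight about 750,000, roughly 8.6 mg/mL in saline), rinse thoroughly and keep it wet. Submillisecond clamping is unproven, so check with di-8-ANEPPS that the underside charges several times faster than your molecules respond.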